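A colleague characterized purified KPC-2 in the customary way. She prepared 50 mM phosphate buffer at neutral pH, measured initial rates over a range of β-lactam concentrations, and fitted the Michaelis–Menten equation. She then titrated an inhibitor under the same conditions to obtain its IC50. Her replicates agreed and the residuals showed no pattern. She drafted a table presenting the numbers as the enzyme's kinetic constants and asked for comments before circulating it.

**Review:** The kcat is probably sound, but Km and IC50 are likely to be severalfold too high, and kcat/Km too low. Phosphate competes for the KPC-2 active site with a Ki of approximately 7 mM. Because this merely rescales Km by 1 + [phosphate]/Ki, clean residuals offer no reassurance.

She should repeat the measurements at pH 7.0 in 10 mM HEPES containing 150 mM NaCl and 0.1 mg/mL BSA, allowing less than 0.5 mM phosphate from stocks. An arithmetic correction would be unreliable, since the effect is best established for cephalothin and its size varies with conditions.

To check her own substrate, she should obtain replicate curves across 10 to 100 mM buffer, with pH constant and ionic strength balanced by NaCl. She can then fit them jointly to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), where [B] is buffer concentration, and compare mixed inhibition by F-test. Her final buffer should be much more dilute than its Ki. The existing numbers may stay only if marked as apparent values in 50 mM phosphate.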